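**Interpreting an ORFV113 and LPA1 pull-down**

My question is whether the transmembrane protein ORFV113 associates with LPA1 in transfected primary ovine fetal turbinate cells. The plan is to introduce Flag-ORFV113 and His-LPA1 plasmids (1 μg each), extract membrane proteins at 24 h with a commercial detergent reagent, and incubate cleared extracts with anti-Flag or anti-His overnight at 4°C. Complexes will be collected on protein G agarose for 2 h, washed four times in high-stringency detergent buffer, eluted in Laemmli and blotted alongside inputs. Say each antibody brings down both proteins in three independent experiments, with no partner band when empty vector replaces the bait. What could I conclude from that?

If this result were later to prove misleading, the fault would probably not lie with the beads or antibodies. The absence of partner without bait excludes appreciable direct capture, and the reciprocal pull-down makes a quirk of one antibody unlikely. Working backwards, the step those controls cannot see is extraction, where two abundant hydrophobic proteins might remain in one membrane fragment or stick together. Empty vector removes the bait and therefore also removes anything that would ride along with it.

For shared fragments to explain the bands, they would have to survive detergent extraction, clearing, overnight incubation and four stringent detergent washes. That sequence should strip away most proteins that are merely neighbours in a bilayer, so this explanation is unlikely to dominate. Hydrophobic aggregation is harder to exclude, since overexpressed receptors such as LPA1 can form detergent-resistant material. Clearing removes large aggregates but may leave small ones. This would be a serious concern if the partner were only a trace of its input or ran mainly as a high-molecular-weight smear, and both can be judged from the planned blots. Nothing described suggests either.

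The proteins could also meet only after lysis. However, extraction dilutes them and coats them in detergent, so forming a wash-resistant complex at that stage is less likely than retaining one formed in the membrane.

The reasonable conclusion is that tagged ORFV113 and LPA1 associate in a detergent-stable complex recovered from these transfected cells, which supports a yes to the question posed. It does not establish direct contact, selectivity for LPA1, or association at native levels during infection. A claim of selectivity would need an unrelated, similarly expressed membrane receptor to remain unbound, and mixing extracts from singly transfected cells would test for assembly after lysis.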